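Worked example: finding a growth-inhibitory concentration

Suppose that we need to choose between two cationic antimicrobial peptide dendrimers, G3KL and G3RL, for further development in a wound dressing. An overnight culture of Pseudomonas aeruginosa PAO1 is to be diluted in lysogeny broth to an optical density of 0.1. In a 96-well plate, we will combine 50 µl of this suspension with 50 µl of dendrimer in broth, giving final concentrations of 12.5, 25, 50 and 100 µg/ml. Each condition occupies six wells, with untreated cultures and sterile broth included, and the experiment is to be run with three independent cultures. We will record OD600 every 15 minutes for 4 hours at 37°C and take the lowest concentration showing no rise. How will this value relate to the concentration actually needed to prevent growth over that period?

I am borrowing a method built around small, soluble antibiotics that neither scatter light nor stick to much. These dendrimers are large polycations, so I need to check whether turbidity still follows growth.

They could form complexes with anionic broth components or clump the bacteria, changing OD600 independently of cell number. How much would that take? The wells start at about 0.05, and untreated PAO1 should increase severalfold in four hours. To fake inhibition, an artefact would have to cancel that accelerating rise throughout the run. Haze would more likely appear soon after mixing as an offset or early step, which readings every 15 minutes can distinguish from sustained growth. I doubt it will change the endpoint, although dendrimer in sterile broth is an easy blank to add.

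Binding to plastic and broth could also lower the free concentration. Plastic losses matter most at low doses and would need to approach half the material to shift the result by a full dilution, which seems unlikely across most of this range. Binding to broth is part of what determines the dose needed in this culture.

The inoculum is roughly a few times ten million cells per ml, around a hundred times that of a standard MIC test, and those cells will soak up dendrimer. That may raise the required dose, but it is a real requirement under these conditions and applies to both candidates.

I therefore expect the lowest concentration with no sustained rise to be a fair estimate of what prevents growth for these four hours. The true threshold should lie between that value and the next lower dose. If 12.5 µg/ml works or 100 µg/ml fails, I have only a bound and should extend the range. I would use it to compare G3KL and G3RL, reporting it as a four-hour inhibitory concentration in LB at this inoculum.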